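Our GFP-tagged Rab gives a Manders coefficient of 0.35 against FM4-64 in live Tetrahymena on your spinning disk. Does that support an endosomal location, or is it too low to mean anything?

A Manders coefficient of 0.35 is compatible with an endosomal Rab, but it doesn't establish that by itself. A Rab usually marks only some of the compartments FM4-64 passes through, and its cytosolic pool lowers the fraction of GFP overlapping the dye. What matters is whether 0.35 beats chance and comes from real puncta.

I'd check these in order, starting with your existing images:

1. Confirm which coefficient you have. The fraction of GFP overlapping FM4-64 is the more relevant one here. The reverse can be low simply because much of the dye is in other membranes. Report both.

2. With GFP hidden, look for phagosome-sized, dye-filled bodies containing smaller vesicles, and keep only cells with few or none. These apparent multivesicular phagosomes become more common with time under the coverslip, especially in polyethylene oxide, and could skew overlap either way.

3. Restrict the analysis to the cytoplasm. Subtract background, exclude the cortex, oral apparatus and food vacuoles, and threshold above the diffuse GFP using one rule for every cell. Score GFP rings around food vacuoles separately, since they could indicate a phagosomal Rab.

4. Measure chance overlap. Shift one channel by 1 to 2 µm in several directions and recalculate within the shared mask. This is the quickest test: a fall to 0.1 would support real association, whereas 0.3 would not.

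5. Check for movement. If green and red spots sit side by side, vesicles may be moving between exposures. Immobilize cells under a thin agarose pad and capture both channels simultaneously, or back to back at 50 to 100 ms per plane.

6. Run a pulse and chase. Label with 5 µM dye for five minutes, wash, and image fresh mounts at about 5, 15, 30 and 60 minutes, aiming for twenty cells per point on three days. An early peak in overlap suggests early endosomes, while a later one suggests late or recycling compartments. Include single-label controls, because 488 nm also excites FM4-64.

If diffuse GFP makes thresholding unreliable, count the fraction of GFP puncta containing dye instead. A short movie of both labels travelling together is especially persuasive, and with overlap above chance would justify saying that the Rab partially localizes to endocytic compartments.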